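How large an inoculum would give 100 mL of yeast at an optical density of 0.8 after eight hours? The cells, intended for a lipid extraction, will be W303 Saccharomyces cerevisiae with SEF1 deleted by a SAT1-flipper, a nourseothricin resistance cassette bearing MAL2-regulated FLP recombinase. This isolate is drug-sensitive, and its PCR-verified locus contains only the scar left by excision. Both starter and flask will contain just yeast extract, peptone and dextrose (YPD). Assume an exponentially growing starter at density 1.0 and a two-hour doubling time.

Within its linear range, optical density tracks cell concentration. Each doubling time T multiplies it by two, so after time t the density is D = D₀ × 2^(t/T). The starting density must therefore be D₀ = D / 2^(t/T).

This reasoning requires the cells to multiply in the flask at the assumed rate. W303 with the MAL2-driven flipper still at SEF1 upsets that expectation under selection, because it grows on nourseothricin agar but only poorly in nourseothricin broth. Such clones are verified by PCR and kept on YPD agar with 10 or 75 µg/mL drug until selective broth has proved usable.

Here the locus holds only a scar, and the medium is free of antibiotic. Growth depends neither on keeping a cassette nor on how much resistance it supplies, so the ordinary calculation applies.

Eight hours allows four doublings, giving D₀ = 0.8 / 16 = 0.05. The starter volume is then 100 mL × 0.05 / 1.0 = 5 mL. Add 5 mL of starter to 95 mL of YPD and shake as usual.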